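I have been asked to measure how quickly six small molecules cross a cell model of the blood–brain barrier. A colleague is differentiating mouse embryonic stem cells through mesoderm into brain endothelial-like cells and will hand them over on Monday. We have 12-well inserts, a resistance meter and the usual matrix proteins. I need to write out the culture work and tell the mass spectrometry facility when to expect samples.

I should book transport for the Monday or Tuesday after seeding week, on day 7 or 8, with the mass spectrometer afterwards. Wednesday would suit many human stem-cell models, but these mouse cells take about a week to tighten. Early leakage would make all six compounds look too permeable and too alike.

My other big choice is the coating. Laminin-511 is tempting because brain endothelium secretes it, but I can expect about twice the resistance with collagen IV/fibronectin.

1. I will coat PET inserts with 1 µm pores using 80 µg/mL collagen IV and 20 µg/mL fibronectin, keeping some cell-free.
2. On day 0, I will seed 1 × 10⁶ strained cells/cm² in mouse brain endothelial medium with 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid.
3. The lower chamber gets equal parts endothelial and astrocyte-conditioned media with bFGF, retinoic acid and 1.4 µM hydrocortisone, plus 10 µM Y-27632 at seeding.
4. I will feed daily, including the weekend, always with retinoic acid, since the barrier stays weak without it.
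5. I will track transendothelial electrical resistance (TEER) as (resistance − blank resistance) × area. Roughly 140 Ω·cm² on day 3 is normal and should become 350–400 by day 7.
6. My own plateau will settle the date within days 5–10, and I will use inserts reading at least 300 Ω·cm².
7. I will calculate Papp = (dQ/dt)/(A × C₀) from receiver accumulation rate, area and donor concentration, then remove the filter's contribution with 1/Pe = 1/Papp − 1/Pblank.

The cutoff comes from antibody work, so I must check it with a non-transported small molecule. Fluorescein Pe should be near 2 × 10⁻⁵ cm/min. These expectations rest on one line, so I will ask whether ours has had a TEER time course and, if not, run one first with laminin-211 as an alternative coating. The cells are partly epithelial in character, so my ranking will need confirming in vivo.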